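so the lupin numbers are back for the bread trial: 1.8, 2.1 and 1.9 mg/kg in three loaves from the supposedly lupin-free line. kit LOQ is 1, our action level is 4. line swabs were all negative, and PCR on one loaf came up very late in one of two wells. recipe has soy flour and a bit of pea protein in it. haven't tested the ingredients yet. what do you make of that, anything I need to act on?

My best bet is cross-reaction with the soy or pea, since some lupin ELISAs respond to related legumes. Three similar results with clean swabs suggest something in the recipe, as carryover tends to be patchier. Trace lupin in one of those ingredients is the other real possibility. One late PCR well can't separate the two, because it could be either DNA near the detection limit or a stray signal.

I'd hold the trial bread and find the source before signing off the line as lupin-free. If this is real lupin and your action level means actual content, recovery below about 50% would put you over. That's plausible after baking, even with closely agreeing loaves. Check that the kit and action level use the same units, too. Lupin is roughly 40% protein, so 2 mg/kg as protein would be about 5 mg/kg as whole lupin, which could also put you over.

Next, run the soy flour, pea protein and wheat flour separately by ELISA and PCR, using the trial lots. Include soy and pea from an unrelated source, ideally whole seeds you've inspected and ground yourself. Ask the kit maker for cross-reactivity data as well, particularly for concentrated pea protein. An ingredient making up 2% of the loaf would need to read around 100 mg/kg to explain your result, so real contamination should be much easier to see by PCR there.

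If an ingredient is ELISA positive but PCR negative, and its clean counterpart reads similarly, that's cross-reaction. Document it and move to a kit that doesn't respond to that ingredient. If PCR is clearly positive, hold that lot and take it up with the supplier, because the next delivery could carry more. Purified pea protein can yield little DNA, so include amplification and inhibition controls before trusting a negative.

If lupin is confirmed, bake references with clean ingredients at 0, 2, 4 and 8 mg/kg of finished loaf. Release only if your bread reads below the 4 mg/kg reference by more than the measurement uncertainty. Recovery may fall at trace levels, so a high-level reference could understate your content.

If the ingredients are all negative, test the improver and other minor ingredients, then dough from along the line. Keep the remaining loaves frozen so you can send them for a second ELISA or LC-MS/MS (check it's sensitive enough) if it stays unresolved.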